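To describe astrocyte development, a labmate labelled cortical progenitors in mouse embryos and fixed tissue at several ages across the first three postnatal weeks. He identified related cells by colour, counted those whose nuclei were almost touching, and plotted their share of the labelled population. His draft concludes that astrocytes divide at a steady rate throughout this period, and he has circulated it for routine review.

The counts cannot support that conclusion. A pair remains visible until its members move apart, and this movement dwindles as the cortex matures. With formation and separation slowing together, roughly a fifth of labelled astrocytes remain paired even at three weeks, when division is rare.

He should relabel the plot as the percentage of astrocytes in sister doublets. To assess proliferation, he should calculate 100 × EdU-positive or Ki67-positive labelled astrocytes / all labelled astrocytes scored, per animal and age, and rewrite the conclusion around those values.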